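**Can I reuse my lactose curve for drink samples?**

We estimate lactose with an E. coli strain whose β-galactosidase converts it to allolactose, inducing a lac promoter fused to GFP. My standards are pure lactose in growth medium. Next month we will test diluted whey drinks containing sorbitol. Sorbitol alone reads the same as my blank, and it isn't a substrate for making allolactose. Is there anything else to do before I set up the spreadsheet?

Yes, you need to test lactose and sorbitol together. Your control shows that sorbitol does not induce the reporter, but it cannot show whether sorbitol changes induction by lactose.

Such effects can occur at low doses. Quinate cannot become muconate in Corynebacterium glutamicum ΔcatB, yet around 0.1 mM increases the muconate sensor's response to benzoate. Knocking out qsuB, which routes quinate carbon to protocatechuate, eliminates the increase. That is fluorescence evidence from one system, and yours could show enhancement, suppression or nothing.

Pick a lactose dose halfway up your curve. Grow at least three independent cultures with no addition, lactose, sorbitol, and both, tracking density and measuring GFP per cell. Then calculate E = (F_both − F_sorbitol)/(F_lactose − F_blank). Repeat across the sorbitol concentrations your samples will contribute.

If E stays at 1 within replicate scatter, sorbitol gives you no reason to change curves. Above 1 you would overestimate lactose, and below 1 you would underestimate it. In either case, match the sorbitol in your standards and check several drinks by HPLC.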